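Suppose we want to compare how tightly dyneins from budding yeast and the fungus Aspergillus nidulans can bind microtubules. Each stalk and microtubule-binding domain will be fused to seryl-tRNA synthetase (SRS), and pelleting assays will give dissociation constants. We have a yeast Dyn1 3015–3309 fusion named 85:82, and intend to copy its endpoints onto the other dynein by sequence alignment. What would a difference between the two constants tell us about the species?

The usual approach is to trust the template's name and attribute any difference to the domains, but that ignores the junction's influence on affinity. The right design follows from how the number arises.

Begin with the pellet. For simple binding, the fraction of fusion bound is T/(Kd + T), where T is the concentration of free microtubule sites. The fitted Kd belongs to the domain in whatever state the construct favors.

That state depends on the register, or alignment, of the two stalk helices. Fusing them to the SRS coiled coil makes their alignment depend on where each is cut. In yeast, 3019–3309 gives 85:82, the register associated with strong binding. Starting at 3015 lengthens one arm by four residues and gives the weak 89:82 form. Our template is thus misnamed, and would understate how tightly yeast dynein can bind.

It follows that the first step is to replace the yeast reference. Attach Dyn1 3097–3220 directly to 23 residues of SRS's outgoing helix and 29 of its return helix, leaving the globular body in place. The Kd of this graft is about one-ninth that of 3015–3309. By the equation, a site concentration that binds half the graft binds only about a tenth of the old fusion, although their binding domains are identical.

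Next, decide whether the comparison must include native stalks. If so, use 3019–3309 with a K3077C/A3250C disulfide, because the boundary alone delivers only part of the gain. Exclude DTT and beta-mercaptoethanol, which would break the link.

Last, build the second species' fusion in the matching format and titrate both in the same buffer. These boundaries and the ninefold gap are known for budding yeast, so aligned Aspergillus endpoints are a starting design whose binding must be measured. Unless the stalks are part of the question, base that design on the yeast graft.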